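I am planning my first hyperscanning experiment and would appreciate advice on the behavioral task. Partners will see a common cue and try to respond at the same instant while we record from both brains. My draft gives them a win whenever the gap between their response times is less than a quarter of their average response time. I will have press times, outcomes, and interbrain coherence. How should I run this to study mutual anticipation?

Change the scoring before collecting data. Your threshold equals (RT1 + RT2)/8, which two people can often meet merely by reacting at top speed.

1. Express each response time in seconds from the cue. Convert values below 1.6 s to A = (exp(RT) − 1)/2.5, and let A = RT for the rest.
2. Declare a win if |RT1 − RT2| < (A1 + A2)/8. Only the margin uses the converted values, so it tightens gradually as players speed up.
3. Tell partners to press together, to think about their pace before each round, and to expect a harder task if they respond quickly. Share neither the formula nor the breakpoint.
4. Provide about 5 s for planning and a 6 s response limit, with penalties for false starts and omissions.
5. Choose the coherence band from the spectrum averaged across all conditions, because longer trials shift the task frequency.

The evidence is limited and varies between labs, and no gain in coherence has been established. Test whether it works for you by checking that pilot pairs told to race win less than pairs told to coordinate.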